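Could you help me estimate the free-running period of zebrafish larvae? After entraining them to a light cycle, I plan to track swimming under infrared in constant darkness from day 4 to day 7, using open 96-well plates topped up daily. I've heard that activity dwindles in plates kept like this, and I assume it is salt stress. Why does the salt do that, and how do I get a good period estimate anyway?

Behavior does weaken sooner in open, refilled plates than in sealed ones, but you are surer of the reason than I am. Evaporation concentrates the salts and refilling dilutes them, and that cycle is my first suspect. It could also be that the changing depth makes swimming harder for the tracker to pick up.

Either way, a period fit needs clear peaks in the last cycles, and a daily visit risks giving the clock a time cue. Try optical adhesive film, applied on the evening of day 4 and left on without refills. It yields usable recordings through day 7 with no evident harm, although your period estimates won't necessarily be better. Load extra larvae, since some wells will trap bubbles and have to be dropped.

Begin with one clutch divided between sealed and refilled wells, recorded together in darkness for the whole run. Compare survival, activity on day 7 and the contrast between subjective day and night. If the sealed group is no worse and leaves you enough bubble-free wells, fit your periods from sealed plates.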